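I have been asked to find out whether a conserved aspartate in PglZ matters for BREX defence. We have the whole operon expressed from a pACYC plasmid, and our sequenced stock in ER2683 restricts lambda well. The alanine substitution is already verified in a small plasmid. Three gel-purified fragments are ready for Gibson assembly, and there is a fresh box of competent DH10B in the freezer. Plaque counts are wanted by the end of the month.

My main decision is which cells receive the assembly first. An active defence operon may harm a cloning strain, so that the surviving colonies carry broken copies. I could then blame the aspartate for protection lost through unrelated damage. I cannot predict tolerance in DH10B, but I know ER2683 maintains this system. I will transform the reaction directly into ER2683, sequence whole plasmids from several colonies and keep the stocks there. A wild-type assembly will go alongside. If both return with assorted inactivating changes, I will change hosts before picking more colonies.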